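Concentrated urea unfolds newly made proteins, which ought to ease their passage into isolated mitochondria. Yet precipitating and unfolding those with strong targeting sequences can reduce import, probably by removing helpers acquired from the cell extract. The general point is that a step intended to improve access may also take away something loosely bound.

Apply this to the following question.

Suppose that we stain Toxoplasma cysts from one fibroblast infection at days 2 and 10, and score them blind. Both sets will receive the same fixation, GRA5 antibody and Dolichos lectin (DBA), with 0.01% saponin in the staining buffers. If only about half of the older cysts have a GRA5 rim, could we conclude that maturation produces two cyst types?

This plan also relies on a disruptive step to gain access, and counts what is left afterwards.

- Saponin, like urea, is meant to ease entry.
- Peripheral GRA5, like the helpers, can be removed along the way.
- Cyst age, like the targeting sequence, determines how much harm is done.

Rims will be undercounted, so the images could not establish a type in which GRA5 has moved inside. The match is imperfect, because urea can simply be omitted, whereas antibodies still need a way in.

Remember the specific finding that older cysts are more easily stripped, even by 0.01% saponin when it is continuously present. Restrict it to a 10-minute pulse and use detergent-free buffers afterwards. If the second type is an artifact, it should disappear. Because pulsing fails to give DBA staining at days 1 to 3, retain continuous-saponin coverslips alongside at both ages to show the walls.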